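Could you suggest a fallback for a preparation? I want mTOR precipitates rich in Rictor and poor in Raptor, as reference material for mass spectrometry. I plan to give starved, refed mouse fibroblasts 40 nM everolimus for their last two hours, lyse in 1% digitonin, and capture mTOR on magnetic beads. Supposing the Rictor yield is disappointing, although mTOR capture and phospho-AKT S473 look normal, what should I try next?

Your scheme uses a selective inhibitor as a purification step, which assumes that a complex still signalling in the cell will also reach the tube intact. But a substrate can stay phosphorylated for several reasons, and none guarantees that the kinase's subunits will hold together through lysis.

Normal phospho-AKT would thus persuade you that plenty of Rictor was there to be collected. You would blame the beads or antibody, and spend material optimising a capture that already works.

I'd drop the everolimus. In these conditions it reduces the Rictor recovered with mTOR, as well as the Raptor, while leaving AKT phosphorylation unchanged. The mechanism is unresolved, and the complexes may only separate during extraction. Take drug-free cells after an hour of refeeding, keep the digitonin, and get your selectivity by precipitating Rictor itself. Check that material for mTOR and Raptor on a denaturing blot. To establish whether the drug caused the shortfall, compare Rictor per precipitated mTOR with and without it in about four matched cultures, since one blot can miss a modest loss.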